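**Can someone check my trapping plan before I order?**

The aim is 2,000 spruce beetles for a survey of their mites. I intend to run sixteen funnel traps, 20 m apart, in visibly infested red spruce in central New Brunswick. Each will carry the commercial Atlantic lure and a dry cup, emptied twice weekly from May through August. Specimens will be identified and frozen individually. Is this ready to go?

**Best answer**

One input has been chosen by its label, with no check against the animals it must attract. When a species' scent differs between populations, even a long-accepted formula can be wrong for a given place. It still catches something, so the shortfall passes for normal.

You need 125 beetles per trap. In New Brunswick, expect a couple of dozen or fewer with the Atlantic lure, which would give you perhaps 400 altogether. Its frontalin and seudenol mixture departs from what eastern beetles produce, and that is the probable reason.

Change the order to MCOL, seudenol and spruce terpenes, without frontalin. MCOL is sold in the Rocky Mountain lure, but that also contains frontalin and is no substitute. The locally matched blend gives something like 100 to 300 beetles per trap, on evidence from only a small area. Budget at the low end and hang at least twenty traps with it. Add several Atlantic traps, paired with these in randomized positions and carrying the same terpenes, so that your first collections can show whether the advantage holds in your stand.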